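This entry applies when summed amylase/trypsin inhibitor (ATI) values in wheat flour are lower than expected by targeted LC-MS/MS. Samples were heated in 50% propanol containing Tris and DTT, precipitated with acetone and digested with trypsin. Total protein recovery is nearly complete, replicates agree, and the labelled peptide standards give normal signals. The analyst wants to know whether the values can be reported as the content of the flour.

Treat the totals as probably low. This preparation can recover bulk protein while under-recovering 0.19, 0.53 and WASI, with no gain in CM-type inhibitors. Peptide standards cannot reveal missing protein, and no general correction factor exists.

Because ATIs are salt-soluble, extract a fresh 50 mg twice at room temperature, each time for 30 minutes in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8. Pool and vacuum-dry the supernatants before reduction, alkylation and digestion. Not every laboratory finds higher totals this way, so confirm the improvement for each ATI with side-by-side replicates.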